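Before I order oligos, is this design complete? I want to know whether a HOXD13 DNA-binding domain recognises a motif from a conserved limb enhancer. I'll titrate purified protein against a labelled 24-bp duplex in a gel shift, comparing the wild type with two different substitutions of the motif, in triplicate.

You are inferring a site's role from small replacements, which can mislead when the readout depends on many parts acting together. Local damage may then shut down parts that would otherwise work. In embryos, several substitutions can silence an enhancer that tolerates deletion of the region, possibly for that reason, or because the deletion also removes a repressor.

Both explanations need other proteins bound nearby. Your tube holds one purified domain and a short duplex, and you measure binding directly, so there is no larger complex to disable and no repressor to lose.

Order the three duplexes and run them at matched concentrations. If the wild type shifts and both mutants bind much more weakly, conclude that the domain recognises the motif in vitro.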